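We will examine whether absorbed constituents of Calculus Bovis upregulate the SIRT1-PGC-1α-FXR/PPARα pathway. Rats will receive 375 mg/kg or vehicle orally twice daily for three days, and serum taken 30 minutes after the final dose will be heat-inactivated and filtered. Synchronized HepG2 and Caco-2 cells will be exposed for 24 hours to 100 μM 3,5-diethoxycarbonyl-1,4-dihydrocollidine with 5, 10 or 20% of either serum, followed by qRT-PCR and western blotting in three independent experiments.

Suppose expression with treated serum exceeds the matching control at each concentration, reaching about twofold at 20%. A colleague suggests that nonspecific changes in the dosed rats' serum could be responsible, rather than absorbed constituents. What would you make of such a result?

Let's start with what the two sera share. Rat serum brings lipids, hormones and growth factors that can move these metabolic regulators, especially at 20%. But we compare each concentration with the same concentration from vehicle-dosed rats, after the same gavage, bleeding, heating and filtration. The general effects of serum and handling therefore sit on both sides, as does the chemical injury to the cells.

For our colleague to be right, the dosing itself must change something endogenous, such as corticosterone or free fatty acids. That change would have to survive processing and still double expression after fivefold dilution. It would also scale with serum percentage, so the concentration trend cannot exclude it. However, we would probably need a substantial physiological disturbance, and three days at this dose gives us little reason to expect illness or fasting on that scale.

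Now let's put the intended explanation beside it. Calculus Bovis contains abundant bile acids, along with bilirubin and taurine. Bile acids are readily absorbed, recirculate over repeated doses, tolerate heat inactivation and pass through filters. They also act directly on FXR signalling, which connects to PPARα expression. Although the liver extracts much of each dose, serum taken 30 minutes after the last of six doses should carry some constituents and their metabolites. We thus have plausible active molecules in the sample, whereas the alternative needs a large host response for which we have no sign.

We would read the result as good evidence that Calculus Bovis-containing serum upregulates the measured pathway components in these injured cells, most likely through absorbed constituents or their metabolites. The matched vehicle serum is the appropriate control, and the colleague's suggestion does not overturn that reading. Identifying the responsible molecules, or showing that SIRT1 drives the other changes, would be follow-up work.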